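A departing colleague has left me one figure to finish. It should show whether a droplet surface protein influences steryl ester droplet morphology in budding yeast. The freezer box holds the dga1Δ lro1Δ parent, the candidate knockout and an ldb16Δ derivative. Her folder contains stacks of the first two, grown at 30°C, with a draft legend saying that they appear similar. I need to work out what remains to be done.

Would those images have revealed a defect? Quite possibly not, because at 30°C these strains form a handful of small droplets at best, and even seipin complex mutants seem almost ordinary. They need 24 hours at 37°C, which yields more steryl ester, more droplets and a strong seipin phenotype. I'll regrow all three at both temperatures in inositol-free glucose medium, confirm they are alive and stationary, then stain and compare size histograms. Her legend stays only if the warmed parent gains droplets, ldb16Δ looks clearly wrong, and the knockout still matches the parent.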